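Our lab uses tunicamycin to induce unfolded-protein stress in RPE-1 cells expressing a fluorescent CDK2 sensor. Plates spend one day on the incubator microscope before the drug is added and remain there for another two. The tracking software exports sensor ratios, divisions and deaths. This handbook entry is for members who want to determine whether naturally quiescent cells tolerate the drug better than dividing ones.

Classify lineages using their complete CDK2 traces.

1. Keep measuring after drug addition, including descendants, because stress can drive many dividing cells into quiescence.
2. Plot survival separately for lineages that began quiescent, became quiescent or kept cycling. Pooling the last two can conceal protection.
3. Repeat the comparison from a fixed time after most conversions, using only cells then alive, because early deaths otherwise count against cycling.
4. Test p21 knockouts beside wild type, with drug and vehicle. They lack spontaneous quiescence, so protection predicts additional drug-induced death.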